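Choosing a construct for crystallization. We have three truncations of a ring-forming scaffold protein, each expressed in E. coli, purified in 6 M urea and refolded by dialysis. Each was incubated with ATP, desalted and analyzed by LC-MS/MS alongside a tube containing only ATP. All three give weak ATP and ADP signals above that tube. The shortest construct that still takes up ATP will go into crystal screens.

Most people would subtract the ATP-only tube and rank what remains. That could favor an inactive construct, because host ATP and ADP can survive urea and dialysis.

1. Process each construct without ATP, alongside plain buffer, since protein-free tubes cannot reveal this background.
2. Subtract the buffer value and divide by recovered monomer, in moles, to obtain each nucleotide's baseline.
3. Deduct this from the ATP-treated, blank-corrected amount per monomer, because even traces can reorder weak signals.
4. Advance the shortest construct whose gain exceeds replicate uncertainty, since smaller gains do not demonstrate uptake.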